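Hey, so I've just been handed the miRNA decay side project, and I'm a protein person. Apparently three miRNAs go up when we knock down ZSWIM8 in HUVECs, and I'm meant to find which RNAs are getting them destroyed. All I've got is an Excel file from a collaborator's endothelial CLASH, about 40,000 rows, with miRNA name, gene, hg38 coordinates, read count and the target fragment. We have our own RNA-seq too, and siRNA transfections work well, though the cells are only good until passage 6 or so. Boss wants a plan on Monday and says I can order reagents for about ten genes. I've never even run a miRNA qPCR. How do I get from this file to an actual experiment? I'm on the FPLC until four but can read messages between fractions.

Rank the sites computationally, knock down the best ten genes with siRNAs, and look for the matching miRNA to rise. For Monday, I'd propose this:

1. Filter the file to your three miRNAs, merge overlapping fragments, and keep genes expressed in your RNA-seq. Keep rows with few reads, since counts show binding but predict decay poorly.
2. Extend each fragment by about 30 nucleotides each side along the transcript, and pair it with its miRNA in RNAhybrid or RNAduplex. Require a perfect seed match (nucleotides 2 to 7), at most seven consecutive mismatches after it, and at least six consecutive pairs in the miRNA's last 13 nucleotides.
3. Keep UTR or noncoding RNA sites with both paired segments conserved (positive phyloP in the UCSC browser). Rank by binding energy of the miRNA's 3′ region alone, most negative first, as that pairing usually drives decay. Pick three or four genes per miRNA. This ranking may not hold everywhere, so first check for published triggers and see whether any in the full file rank well.
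4. Order siRNA pools, primers to check knockdown, and TaqMan assays with their reverse transcription kit for your miRNAs, their passenger strands and an unaffected miRNA.
5. Transfect at 10 to 20 nM alongside nontargeting and ZSWIM8 controls, in triplicate. Harvest at 72 hours with a prep that retains small RNAs.
6. Call a hit when the miRNA rises but its passenger strand doesn't, which argues against increased production. Confirm with individual siRNAs, then an oligo blocking the site.

Practise the qPCR on existing ZSWIM8 knockdown RNA, which also shows roughly the largest effect to expect, and freeze plenty of early passage cells now.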